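In aerobic cultures of Rhodopseudomonas palustris CGA009, kanamycin selection can leave less than one plasmid per chromosome while the culture still grows. This happens with pBBR1 plasmids carrying lacZ and with RSF1010 plasmids carrying the red fluorescent protein mRFP. Yet pBBR1 carrying mRFP is maintained equally well with kanamycin or gentamicin. Growth under selection, or success with a convenient reporter, can therefore hide poor maintenance of the plasmid you need.

**What should I use instead?**

Use a gentamicin marker with 300 µg/mL gentamicin sulfate instead of kanamycin at the same dose. In both affected constructs, this gives several to tens of copies per chromosome and severalfold more signal. It does not make expression uniform: with mRFP, about a fifth of cells remain nonfluorescent with pBBR1, and half with RSF1010 despite its high average copy number.

**Why does kanamycin fail?**

One possible cause is that it kills slowly and incompletely, so cells that lose the plasmid linger. An untested alternative is that spontaneously resistant cells, which no longer need the plasmid, take over. Gentamicin is the default either way.

**Can I choose an antibiotic by how quickly it stops wild-type growth?**

Speed alone can mislead. Ampicillin stops aerobic growth sooner than gentamicin or kanamycin, yet leaves more pBBR1-mRFP cells nonfluorescent. Use wild-type tests only to exclude drugs that fail outright.

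**Who needs to check, and how?**

Check whenever you keep kanamycin or use another construct or growth mode. Grow three independent transformants under your experimental conditions and duration. Measure marker copies per chromosomal dxs gene by qPCR on total DNA, with wild-type and same-marker pBBR1-mRFP controls. Any ratio below one shows poor maintenance, but not its cause: switch to gentamicin and retest, or try integrating into the native plasmid pRPA. If all clones give several copies and consistent signal, proceed, but recheck revived stocks. Averages hide nonfluorescent cells; in aerobic cultures, flow cytometry counts them.

**How far does this hold?**

Gentamicin's advantage is established for these two constructs in CGA009, grown aerobically at this dose. It may not extend to other cargoes, strains or phototrophic growth, and that uncertainty does not make kanamycin safe there.

**When is kanamycin still right?**

Keep it for short aerobic work with verified pBBR1-mRFP, for constructs that pass the check, and for cloning in E. coli. Otherwise, build your CGA009 plasmids with a gentamicin marker.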